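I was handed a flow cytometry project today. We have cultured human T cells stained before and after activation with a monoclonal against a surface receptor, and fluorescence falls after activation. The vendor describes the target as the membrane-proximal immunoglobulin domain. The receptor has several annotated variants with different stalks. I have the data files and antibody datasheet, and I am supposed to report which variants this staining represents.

My first thought is all of them, since they share that domain. But if the immunogen continued into the stalk, the antibody might bind there, and a splicing switch could look like receptor loss. A cytometer gives me no band sizes to warn me.

So I need the immunogen's actual endpoints first. I will translate the variants, merge names that encode the same protein, and align what remains against that entire sequence. I must check the stalks residue by residue, because different stalks may share their first stretch. Full matches are expected binders, and partial matches stay undecided.

Next I will express each distinct protein in receptor-negative cells, with an extracellular tag placed after the signal peptide, and include empty vector. I will co-stain with the monoclonal and anti-tag in separate colours. Double-positive cells show recognition. Tag-only cells show a variant that reaches the surface unseen.

The segment found in every binder and no nonbinder is my likely epitope, and I will report the variants containing it. Stalk glycosylation or folding could fool me, so I want a deletion test before calling it mapped.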